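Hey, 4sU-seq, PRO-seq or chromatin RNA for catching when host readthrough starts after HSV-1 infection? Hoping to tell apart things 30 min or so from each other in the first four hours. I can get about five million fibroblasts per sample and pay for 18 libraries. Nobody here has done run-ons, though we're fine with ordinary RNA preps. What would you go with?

I'd go with 4sU-seq. A 15-minute pulse suits half-hourly sampling, it's well established for HSV-1 readthrough, and it only adds biotinylation and a streptavidin pull-down to your RNA prep.

Even with synchronised entry, cells can start viral expression hours apart, blurring neighbouring samples. To narrow that spread, adsorb at MOI 20 for an hour at 4°C, wash cold, shift rapidly to 39°C and hold there, counting from warming.

Use nine conditions in duplicate: identically treated mocks at 1 and 4 hours, and infected samples every 30 minutes from 1 to 4 hours. Add 500 µM 4sU for the last 15 minutes, then lyse directly in TRIzol. Five million cells should suffice with a low-input, stranded kit. Skip poly(A) selection, which loses readthrough RNA, deplete rRNA, and aim for 40 to 50 million reads each.

Score signal in the 5 kb downstream of well-expressed, isolated genes relative to the gene body, since host transcription is falling too.

Before paying for libraries, pilot mock, 2 and 4 hours at 37°C and 39°C, checking yield and downstream RT-qPCR at a few genes such as SRSF3 and SRSF6. Heat stress can itself cause readthrough, and the benefit in fibroblasts is uncertain, so keep 37°C if warmer mocks show readthrough or half-hourly ICP4 staining shows no tighter onset. Include an unlabelled control, because carryover matters with short pulses. If yield is poor, try MTS-biotin, which couples more efficiently than HPDP-biotin.

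Chromatin RNA is the fallback if labelling still disappoints, though retained transcripts blur the timing. PRO-seq is better if you need polymerase positions, but isn't worth learning for onset alone.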